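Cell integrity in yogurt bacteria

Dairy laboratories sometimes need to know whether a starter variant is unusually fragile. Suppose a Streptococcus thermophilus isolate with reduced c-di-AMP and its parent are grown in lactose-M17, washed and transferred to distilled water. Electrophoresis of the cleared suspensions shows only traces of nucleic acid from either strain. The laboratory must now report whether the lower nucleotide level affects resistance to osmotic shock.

Compare final growth media before reporting no effect. In the related Lactococcus lactis, glucose-M17, heart infusion or added NaCl can conceal low-c-di-AMP fragility even after washing, whereas unsalted glucose-yeast extract broth exposes it.

Keep M17 for starters, then grow both strains in M17 and in an unsalted yeast extract broth with a sugar they ferment. Add a salted variant culture only to test rescue. Shock at matched density and compare the released bands. A difference confined to the unsalted broth indicates masking. The lactococcal evidence is limited and may not transfer, which makes this pilot necessary.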